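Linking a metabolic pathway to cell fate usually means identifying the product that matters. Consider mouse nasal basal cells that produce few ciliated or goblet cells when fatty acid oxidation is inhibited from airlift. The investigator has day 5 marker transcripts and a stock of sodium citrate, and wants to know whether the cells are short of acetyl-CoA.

The customary test is to add citrate or acetate back, yet either can prevent airway differentiation at 5 mM despite pH adjustment. Feedback on fatty acid oxidation is one unproven explanation. Rescue may thus fail although acetyl-CoA rises. First compare differentiation under supplement alone and vehicle, postponing metabolite assays until a dose proves harmless. Then ask whether blocking cytosolic acetyl-CoA production, at SLC25A1 or ATP citrate lyase, reproduces the defect. Ciliation can fall, but findings vary between laboratories. Trust a negative in your system only after verifying depletion and trying knockdown or BMS-303141.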